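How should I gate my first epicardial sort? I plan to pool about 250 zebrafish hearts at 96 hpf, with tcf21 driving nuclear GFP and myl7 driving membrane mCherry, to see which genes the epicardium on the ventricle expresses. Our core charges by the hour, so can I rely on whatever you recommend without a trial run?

You can rely on this much: some ventricular epicardial cells in such hearts are faintly red, and a GFP-only gate loses them. Including double positives retains them, but the relative yield and purity are not established, and you must judge the affected fraction yourself.

Before booking, examine intact 96 hpf hearts by confocal. If the two-colour cells are ventricular epicardium, take all live GFP-positive singlets, faintly red ones included. Also collect mCherry-only cardiomyocytes, and compare epicardial and sarcomeric markers between the tubes to catch gross muscle contamination.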